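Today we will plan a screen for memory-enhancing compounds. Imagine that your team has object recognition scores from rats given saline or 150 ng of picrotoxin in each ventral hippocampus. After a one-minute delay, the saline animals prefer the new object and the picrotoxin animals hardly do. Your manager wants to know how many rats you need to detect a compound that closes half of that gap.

A gap like this comes from everything the infusion does to a rat. Although published as subconvulsive, that dose can provoke seizure-related behavior in most animals and cut their initial exploration, with no aversive procedure involved. Even 100 ng can do so. Size your screen on this gap, and you may end up selecting anticonvulsants.

So go back to the recordings first. Count wet dog shakes, facial twitches, wild running, clonic movements and losses of posture. Exclude convulsing rats and those exploring under five seconds in either phase. Then ask whether the remaining deficit follows milder signs or shorter sampling. If it does, pilot lower doses. Calculate your sample size only from a gap that survives these checks.

Could you argue that so brief a delay needs no hippocampus, and that your compounds should target somewhere else? You cannot assume that, because silencing the dorsal region can impair recognition at one minute. Include a counterbalanced muscimol condition. Findings differ among laboratories, so establish both points in your own colony.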